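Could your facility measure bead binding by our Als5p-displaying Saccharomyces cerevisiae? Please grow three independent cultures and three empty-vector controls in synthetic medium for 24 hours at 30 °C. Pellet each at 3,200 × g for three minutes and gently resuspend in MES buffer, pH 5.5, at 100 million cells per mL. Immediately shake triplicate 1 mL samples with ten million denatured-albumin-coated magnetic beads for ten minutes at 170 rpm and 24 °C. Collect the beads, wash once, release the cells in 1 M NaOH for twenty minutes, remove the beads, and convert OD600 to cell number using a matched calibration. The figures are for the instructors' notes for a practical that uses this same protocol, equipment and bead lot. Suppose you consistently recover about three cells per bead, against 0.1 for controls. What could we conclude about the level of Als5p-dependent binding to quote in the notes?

Three cells per bead on ten million beads amounts to thirty million cells, or 30% of those added, while the controls retain 1%. The result is therefore not a ceiling imposed by running out of cells. Nor can carryover through a single wash, or ordinary yeast stickiness, explain much of it, since the empty-vector cells get the same treatment. Agreement across three independent cultures makes one unusual preparation unlikely too.

Could the optical reading mislead? Twenty minutes in strong alkali can change how yeast scatter light, but a matched calibration accounts for that, and stray beads should add similar turbidity to both strains. The control reading will be low and proportionally less precise, which makes the thirtyfold ratio rough. The difference is much sturdier, since doubling the background would only move it from 2.9 to 2.8 cells per bead.

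Als5p also makes cells stick to one another, so some recovered cells are probably attached through their neighbours. That would inflate a count of direct contacts with albumin. However, their recovery still depends on Als5p, and the students will collect such aggregates too, so they belong in the expected value.

Handling could matter more, because Als5p adhesion strengthens under mechanical force, which exposes amyloid-forming segments and promotes clustering of the protein on the cell surface. Gently resuspended cells shaken for ten minutes may well bind less than vortexed cells or cells incubated for longer. Three per bead thus cannot be assumed to be a maximum. But the notes need to predict what this practical yields, and it uses the same spin, resuspension, shaker and bead lot. Whatever activation those steps produce is already in the measurement. Adding a vortexing step or extending the incubation would make the figure less representative.

The notes can reasonably quote about three bead-associated cells per bead under this protocol, against about 0.1 for controls, with nearly all the binding dependent on Als5p. That dependence would be firmly supported, although students' individual values will probably scatter more than the facility's. The measurement should go ahead as written.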